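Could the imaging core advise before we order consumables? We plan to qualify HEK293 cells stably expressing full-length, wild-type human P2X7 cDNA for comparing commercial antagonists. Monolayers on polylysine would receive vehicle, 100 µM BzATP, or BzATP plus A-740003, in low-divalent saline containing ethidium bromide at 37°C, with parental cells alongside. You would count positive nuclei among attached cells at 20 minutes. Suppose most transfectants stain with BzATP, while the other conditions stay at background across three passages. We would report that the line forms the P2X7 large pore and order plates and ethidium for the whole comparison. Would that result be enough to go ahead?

Ethidium uptake is a standard readout of P2X7 permeability in transfected HEK293 cells, so I am looking for anything here that departs from the usual setting. A truncated receptor or a loss-of-function variant could impair uptake, but this is full-length, wild-type cDNA. Calcium and magnesium suppress the response, but the saline is low in divalents. BzATP at 100 µM and 37°C should activate the human receptor well, and A-740003 is an effective blocker of it.

Could the nuclei stain for the wrong reason? Ethidium enters any dead cell, and low-divalent saline can stress a monolayer. However, damage from the buffer or handling would also appear with vehicle, and an endogenous response to BzATP would appear in parental cells. Some lysis downstream of P2X7 is possible, but I doubt it would account for most cells staining within 20 minutes. Whether dye passes through the receptor itself or an associated pathway does not affect the claim, since the large pore is defined operationally by this uptake.

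Counting only attached cells gives me brief pause, because activated cells bleb and can lift. Polylysine and the short exposure limit that, and losing responders would lower the positive fraction, so it could hardly create the proposed result. A positive or negative count at one time also compresses differences in uptake rate. That will matter when interpreting antagonist potencies, but it does not undermine qualification or change the consumables needed. Three consistent passages give reasonable assurance that expression is stable.

I am confident that this result would be enough. Report that the line forms the P2X7 large pore, and order the plates and ethidium.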